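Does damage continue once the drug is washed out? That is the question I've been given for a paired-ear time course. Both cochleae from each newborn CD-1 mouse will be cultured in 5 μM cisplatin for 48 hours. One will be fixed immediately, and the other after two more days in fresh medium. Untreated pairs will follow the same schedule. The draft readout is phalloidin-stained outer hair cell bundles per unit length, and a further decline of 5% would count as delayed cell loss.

The natural first move is to subtract the late bundle count from the early one and call the difference delayed death. But at my first time point, this cisplatin exposure leaves somewhat under one outer hair cell in ten in newborn CD-1 explants with a bundle and no detectable body. My starting count would already overstate intact cells.

I don't know what becomes of those bundles after washout. If they get cleared, I could see a 5% decline without losing another intact cell. If more bodies disappear while their bundles stay, I could miss real deterioration. Pairing ears controls for differences between pups, but it solves neither problem.

Since the answer turns on such a small change, I'll do the following.

1. I'll fix and permeabilize explants at both times, including the untreated pairs.
2. I'll label bodies with rabbit anti-myosin VIIa at 1:1000 and then Alexa Fluor 488 anti-rabbit at 1:500. Bundles get TRITC phalloidin at 1:1000, and I'll add a nuclear dye.
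3. In a few explants from each treatment and time, I'll focus down through the tissue and record the fraction of bundles with no body. I need my own late and untreated values, since the 48-hour cisplatin figure can't stand in for them.
4. If I find a healthy nucleus under such a bundle and above the supporting cells, I'll try another body marker before scoring the cell as lost.
5. I'll set the fractions beside my 5% threshold. If they are alike everywhere, or much smaller than that, bundle counts will serve for relative changes.

Otherwise, I'll count only cells with both bundle and body in every explant, using a fixed length at matched positions. I'll take the early-minus-late difference for each pup, and report delayed loss only if it exceeds the change in untreated pairs.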